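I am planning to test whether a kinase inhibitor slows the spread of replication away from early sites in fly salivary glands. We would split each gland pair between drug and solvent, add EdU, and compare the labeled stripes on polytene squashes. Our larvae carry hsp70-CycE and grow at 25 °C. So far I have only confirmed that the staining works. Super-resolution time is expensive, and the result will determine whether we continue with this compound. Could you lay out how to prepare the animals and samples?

Stripe appearance depends on how long a nucleus has been replicating, so your comparison needs nuclei that start together. The key is to induce at 35 °C. The standard 37 °C makes entry slow and irregular, and the resulting stage differences could hide or mimic a drug effect. Cells probably recover unevenly from the transcription block at the higher temperature.

1. Select third instars shortly before pupation. Their glands have largely stopped endocycling but can replicate once more, whereas younger glands have natural S phases that obscure the induced one.
2. Confine them below the waterline in a moist, ventilated tube for 30 minutes at 35 °C.
3. Move them to room temperature and start the clock.
4. In a pilot without drug, dissect every ten minutes from 60 to 100 minutes, including unshocked larvae of the same stage. Expect entry to begin near 70 minutes and be essentially complete near 90.
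5. Incubate the glands in PBS with 4 µM EdU for 7–10 minutes, fix immediately, and prepare your squashes.
6. Score the patterns, because universal labeling does not prove a shared start. The earliest nuclei have dim general signal, a few dozen bright sites in puffs and other loose regions, and unlabeled compact bands. Brighter paired stripes come next. Signal restricted to thick bands and the chromocenter suggests leftover natural replication.
7. Choose the earliest time when nearly all nuclei look early. Dissect then for the real experiment, giving drug and solvent glands identical incubation times.

Do not skip the pilot. The evidence for 35 °C is qualitative and does not establish an exact optimum, and these times apply to SuUR mutants raised at 18 °C. Also verify that your chosen loci label similarly in natural early S phase.

Finish within about three hours of the pulse. Beyond that, induced replication appears to stall in mid S phase and becomes hard to tell from natural replication. Any question about the drug's effect on late replication needs unshocked larvae.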